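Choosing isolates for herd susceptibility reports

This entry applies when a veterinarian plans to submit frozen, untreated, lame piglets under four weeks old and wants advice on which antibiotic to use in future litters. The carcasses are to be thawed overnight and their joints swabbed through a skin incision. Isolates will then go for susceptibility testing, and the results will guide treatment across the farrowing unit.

These isolates will come through thawed skin, where flaming alone yields mixed flora in around two thirds of swabs. Testing an incidental colony could misdirect treatment for the whole herd.

1. Treat the skin with 70% alcohol, then flame for 2–4 seconds. Together these give about half as many mixed cultures as the flame alone.
2. Open the joint with a sterile blade and swab the synovial membrane, to sample the affected tissue directly.
3. Describe the lesions and fix tissue for histology, because bacteria also grow from most normal-looking joints in these animals.
4. Grade the purity and amount of growth before picking colonies. Close to a third of cultures will be mixed despite correct preparation.
5. Assess Staphylococcus hyicus carefully. It does cause arthritis, but is almost as frequent in normal-looking joints. Moderate or profuse pure growth goes with histological inflammation.
6. Give priority in susceptibility testing to pure, substantial growth from joints with lesions, since these isolates best support a treatment decision. If there are none, request further piglets.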